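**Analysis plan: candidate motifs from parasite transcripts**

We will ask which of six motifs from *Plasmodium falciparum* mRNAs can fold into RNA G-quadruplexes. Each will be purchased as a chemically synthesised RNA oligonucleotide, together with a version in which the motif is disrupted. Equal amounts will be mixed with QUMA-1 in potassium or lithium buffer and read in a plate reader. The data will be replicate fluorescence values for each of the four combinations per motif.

QUMA-1 brightness overstates RNA in fixed *P. falciparum*, where much of the signal looks nuclear and is DNase-sensitive, and such slides need nuclease controls. Our wells will hold synthetic RNA with no parasite DNA, so that problem cannot arise and no digestions are needed. We will compare fluorescence directly across the four combinations. A motif will be scored as able to fold when the intact version in potassium is much brighter than both the disrupted version and the lithium samples. We will report this as folding in vitro, without claiming folding inside parasites.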